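A hasty reader sees mutant flies and their parent stock hatching equally badly, and declares the mutation harmless. Yet the inbred parent can have a separate defect, apparently very early embryonic arrest. Similar totals then conceal different failures, which healthy sisters and staged embryos help to distinguish.

Chick embryos can mislead in the opposite direction. Their inherited viral sequences make Gag, the protein used to trace an injected viral vector, so uninfected tissue can look infected. In each case, the supposedly normal background contributes to the measurement.

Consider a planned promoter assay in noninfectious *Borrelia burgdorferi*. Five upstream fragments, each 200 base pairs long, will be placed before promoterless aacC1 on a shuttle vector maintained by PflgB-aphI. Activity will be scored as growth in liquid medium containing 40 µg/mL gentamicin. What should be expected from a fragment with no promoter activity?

The backbone, like the chick genome, may supply the signal itself. As with the flies, matching outcomes would then have different origins. Expect even an inactive fragment to give growth and be misclassified as a promoter.

PflgB-aphI can raise the minimum inhibitory concentration of gentamicin from about 20 to 80 µg/mL, possibly because its enzyme also acts weakly on this drug. Selecting for aacC1 in such cells requires at least 80 µg/mL. First titrate the strain carrying the empty vector, alongside unmarked cells and a strongly expressed aacC1 control. Because weak promoters may give little extra protection, test each fragment across twofold dilutions, and credit only resistance reproducibly above the empty vector's.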